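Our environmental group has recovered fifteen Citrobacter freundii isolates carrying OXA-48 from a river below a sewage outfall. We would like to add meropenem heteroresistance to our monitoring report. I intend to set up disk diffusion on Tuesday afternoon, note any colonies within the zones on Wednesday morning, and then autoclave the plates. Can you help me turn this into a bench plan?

Book the incubator through Thursday. Enterobacterales with OXA-48-like enzymes can show spotless zones overnight and colonies by 40 hours, so Wednesday's autoclave load could contain unrecognized positives.

1. On Tuesday at 4 p.m., start Mueller–Hinton plates at 37 °C with a 10 µg meropenem disk and, ideally, one holding 10 µg meropenem plus 5 µg avibactam. Include a susceptible strain.
2. On Wednesday at 10 a.m., measure diameters, count inner colonies and take photographs. Mark empty zones "undetermined" and return every plate.
3. On Thursday at 8 a.m., inspect the susceptible strain first. An empty zone argues against drug breakdown alone, whereas growth within it calls for a rerun.
4. Search the other zones against your photographs. Colonies confirmed as C. freundii on either day count as positive, and zones still empty are screen-negative. If only the combination zone stays empty, an avibactam-sensitive enzyme is probably involved.

State the reading times in your report. This schedule is not validated for river Citrobacter, so promptly compare colony and parent minimum inhibitory concentrations and run population analysis profiles.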